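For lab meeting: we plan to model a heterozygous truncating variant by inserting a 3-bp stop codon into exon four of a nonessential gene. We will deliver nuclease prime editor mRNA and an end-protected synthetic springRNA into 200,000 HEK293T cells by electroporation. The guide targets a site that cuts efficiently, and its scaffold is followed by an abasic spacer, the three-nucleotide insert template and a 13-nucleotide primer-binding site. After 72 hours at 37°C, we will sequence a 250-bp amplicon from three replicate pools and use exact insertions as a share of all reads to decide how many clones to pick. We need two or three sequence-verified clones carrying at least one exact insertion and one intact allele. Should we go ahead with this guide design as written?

A nuclease prime editor cuts both strands, extends the end annealed to the primer-binding site, and relies on end joining to retain the new bases. The absence of a homology arm is therefore appropriate for a springRNA, and a 13-nucleotide primer-binding site is reasonable.

The most obvious way to lose exact insertions would be for reverse transcriptase to continue into the scaffold. Here, however, it copies the three template bases and then meets the abasic spacer, which is correctly placed to stop it. Occasional untemplated additions or end trimming remain possible, but sequencing will distinguish those from exact products. End protection addresses guide degradation, and cutting is already known to be efficient.

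Recutting is unlikely to erase the product, since three bases inserted at the cut disrupt the PAM-proximal match. Strong selection against edited cells is also unlikely in a nonessential gene.

Could an encouraging read share mislead? Sequencing error will rarely create a specified three-base insertion, and using all reads keeps indels and unedited alleles in the denominator. Large deletions that remove a primer site would go uncounted, however. Pooled reads also cannot show which alleles share a cell. With efficient cutting, cells carrying an insertion may often have damaged their other copies, so the insertion share is only a rough guide to the yield of useful clones. On the other hand, HEK293T cells often carry three or more copies of a locus, delivery is transient, and only two or three clones are needed. These issues affect the screening effort without calling for a different guide.

The guide design should go ahead as written. Exact insertions are expected with fairly high confidence, and recovery of the required clones is likely, although their frequency cannot yet be predicted. The number picked should be generous, particularly if unedited reads are scarce in the pools, because retaining an intact allele may be the limiting step.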